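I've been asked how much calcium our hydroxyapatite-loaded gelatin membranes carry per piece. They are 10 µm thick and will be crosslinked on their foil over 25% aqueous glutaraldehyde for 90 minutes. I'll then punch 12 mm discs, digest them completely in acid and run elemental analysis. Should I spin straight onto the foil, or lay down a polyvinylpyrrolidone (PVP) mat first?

Fine, water-soluble fibers will be sitting in damp air, and such structures can soften and merge before they are fixed. If I needed open pores, I would crosslink the gelatin on a much thicker PVP mat, which collapses, probably by taking up moisture, while the gelatin keeps its shape.

But merging moves no calcium off the foil, and my digest destroys the structure anyway. A fused disc and a fibrous one will give the same answer. I'll spin straight onto the foil, crosslink for the planned 90 minutes in the hood, and digest the discs alongside foil blanks.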